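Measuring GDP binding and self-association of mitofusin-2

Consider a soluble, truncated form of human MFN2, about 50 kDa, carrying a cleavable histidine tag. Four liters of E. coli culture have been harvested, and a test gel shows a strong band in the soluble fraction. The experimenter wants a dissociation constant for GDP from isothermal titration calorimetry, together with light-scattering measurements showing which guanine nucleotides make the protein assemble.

Customary GTPase buffers contain about 400 mM salt and 5 mM MgCl₂ throughout, but they leave MFN2 loaded with host nucleotide and largely dimeric. Filled sites depress the apparent binding stoichiometry, while preformed dimers conceal assembly.

The remedy is to withhold magnesium and raise the salt from the outset. Make both changes, because their individual contributions are unknown. Work at 4 °C in HEPES, pH 7.5, with 2.5 mM β-mercaptoethanol until the last column.

1. Lyse the cells and run Ni-NTA in 1 M NaCl, washing with 30 mM imidazole and eluting with 300 mM.
2. Cleave the tag during overnight dialysis against 800 mM NaCl, then remove the protease and tag.
3. Introduce magnesium by gel filtration into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Include 1 mM DTT except for calorimetry.

Untreated protein should now scatter as a monomer. Since monomers can still hold GDP, also denature a sample and look for released nucleotide by ion-pair reversed-phase HPLC at 254 nm. Begin measurements once both checks pass.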